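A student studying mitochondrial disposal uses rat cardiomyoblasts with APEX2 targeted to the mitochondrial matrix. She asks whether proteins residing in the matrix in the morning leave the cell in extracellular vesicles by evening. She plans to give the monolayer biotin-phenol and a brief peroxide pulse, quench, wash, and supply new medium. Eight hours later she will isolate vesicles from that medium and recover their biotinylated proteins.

**1. When is labelling on the dish a poor way to study vesicle proteins?**

It is unreliable when the enzyme has to work inside vesicles that have already been shed into the medium. These may show no biotinylation even while the cells label strongly, perhaps owing to dilution. Such experiments call for concentrating and pelleting the vesicles ahead of the reaction.

**2. Does that concern affect her design?**

No. Her vesicles come from medium supplied after the reaction has ended. The proteins are tagged while still in the cells, and the covalent biotin travels with them, so no chemistry is required in the medium. Labelling an evening pellet would lose the record of where those proteins were that morning.

**3. How should she proceed?**

She should label the monolayer as planned, with 500 µM biotin-phenol for 30 minutes and 1 mM H2O2 for one minute. After the chase, she can isolate and lyse the vesicles for streptavidin capture. A parallel culture without peroxide accounts for naturally biotinylated mitochondrial proteins, and a viability check helps exclude release from dying cells.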